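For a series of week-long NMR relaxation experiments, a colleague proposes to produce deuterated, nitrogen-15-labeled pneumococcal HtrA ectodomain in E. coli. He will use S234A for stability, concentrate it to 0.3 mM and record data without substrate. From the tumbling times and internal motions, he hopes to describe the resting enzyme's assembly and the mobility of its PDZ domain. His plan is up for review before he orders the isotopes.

Removing the catalytic serine is the standard protection against self-digestion, but it assumes that the rest of the protein is unaffected. Here that assumption fails. S234A yields a hexamer as well as a monomer without added substrate, while the wild type elutes as a monomer instead of the familiar HtrA trimer. Relaxation depends strongly on tumbling, so hexamers could cost him signal or distort the fitted motions. The substitution also shifts resonances throughout the protease domain and into the very PDZ domain he wants to study.

His priority should be a direct comparison of unlabeled wild type and mutant. The wild type has little activity in vitro and can be purified as it is. Once he has verified that it is full length and active, he should run both over one calibrated sizing column in NMR buffer, at matched loads extending through his working concentration. He should reinject the separated peaks to learn whether they interconvert. Light scattering or ultracentrifugation can settle uncertain masses, and the latter avoids column dilution. Holding a wild-type aliquot at 0.3 mM and the measurement temperature for a week, then running a gel, will show how long a sample lasts.

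If the mutant alone shows an earlier peak, he may wish to explore why. Changed communication between domains could favor assembly, or host peptides could be holding the subunits together, but both ideas are conjecture. He can look for peptides by mass spectrometry, strip and refold the mutant, and size it before and after reintroducing substrate. Whether refolded material would act like the wild type remains to be seen, so it cannot become the reference.

Matching profiles would justify using S234A for assembly measurements in those conditions, without proving that its motions are normal. With differing profiles, he should assign the construct's resting state from the wild type and spend the isotopes on that protein, using fresh samples as needed.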